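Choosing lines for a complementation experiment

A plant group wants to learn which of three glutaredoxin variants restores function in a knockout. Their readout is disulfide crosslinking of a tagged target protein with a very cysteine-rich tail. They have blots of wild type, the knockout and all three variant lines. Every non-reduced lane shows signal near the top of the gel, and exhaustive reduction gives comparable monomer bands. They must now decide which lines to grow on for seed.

Rescue can be scored only with an assay that distinguishes knockout from wild type, and these blots do not. One disulfide is enough to retain a subunit in an oligomer, so additional bonds may leave the lane unchanged. Exhaustive reduction removes them all. The useful range lies between these extremes, where lightly attached subunits should come free first. Find that range before discarding any line.

1. Extract without reductant and block free thiols at lysis with N-ethylmaleimide, for example at 100 mM. If blocking alone yields a measurable mixture of monomer and oligomer, compare the non-reduced lanes directly.
2. Otherwise, divide wild-type and knockout extracts among SDS buffers containing 0, 1, 4, 10 and 30% final β-mercaptoethanol, working in a fume hood. This series is an untested first guess. Its upper end matters because 4%, ordinarily considered complete, can leave such proteins partly oligomeric.
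3. Hold protein concentration, time in reductant and heating constant, for example at 98°C for ten minutes. Unequal handling can imitate a genotype effect.
4. Load the genotypes together at each dose. Separate the non-reduced pair from the others with a reductant-free negative control, since reductant diffuses.
5. Transfer the whole gel with its wells and calculate oligomer/(monomer + dimer + oligomer) per lane.
6. Confirm that oligomer gives way to monomer as the dose rises, and that any genotype difference keeps its direction across informative doses.
7. Fix a dose at which wild type clearly shows both forms. Test all five lines there using independent preparations.

If the knockout reproducibly retains more oligomer, advance the variants that bring the fraction back toward wild type. If the controls remain indistinguishable, selection needs another readout. The score reflects resistance to reductant, an indirect sign of crosslinking, and does not state how much oligomer exists in the living plant.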